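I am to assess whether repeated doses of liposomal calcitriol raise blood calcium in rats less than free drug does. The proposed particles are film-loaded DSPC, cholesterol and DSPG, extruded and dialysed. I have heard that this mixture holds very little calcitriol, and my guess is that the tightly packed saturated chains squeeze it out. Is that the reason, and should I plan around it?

I should certainly plan around the loss. This formulation ends up with roughly 2% of its calcitriol while looking fine by size and charge. Rats dosed from the recipe would get a fiftieth of the intended amount, and I could mistake normal calcium for a safer formulation.

My explanation is only a possibility. Drug might instead disappear together with lipid, perhaps on the extrusion filter. I needn't settle that, because substituting DOPC lifts recovery to around 60% whichever is true.

For each batch, I will quantify calcitriol by reversed-phase chromatography at 252 nm and calculate loading as 100 times the post-dialysis concentration over the pre-extrusion concentration. A lipid assay will tell me whether the top dose fits the rats' lipid and injection volume limits.

Repeated dosing means storing stock, and I can't assume DOPC holds the drug over time or gives the same activity as DSPC. I will reassay before dosing days and confirm activity in cells.

I am ordering DOPC and matching the liposomal and free-drug groups on assayed calcitriol, with a third group receiving equal lipid as empty liposomes.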